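A reference strain is intended to stand for its species. Yet the reference strain of the bacterium Gardnerella vaginalis releases no detectable formate, a product its relatives make, probably because the necessary enzyme is cut short. Profiling it understates the species.

A mutant library is similarly intended to show what single mutations do. Some yeast histone mutants, though, appear to have gained an extra chromosome set, and the dead spores from their crosses resemble a genetic interaction. In each case a trusted stock is already abnormal on the chosen readout.

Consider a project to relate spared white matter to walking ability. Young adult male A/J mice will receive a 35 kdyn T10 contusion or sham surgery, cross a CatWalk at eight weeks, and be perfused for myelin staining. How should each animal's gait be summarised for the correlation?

Here the trusted stock is the mouse, and coordination replaces formate or spore survival. A/J mice with intact cords already have abnormal print positions and a regularity index near 50%, which probably masks mild injury. A flat correlation using either could falsely suggest that spared tissue is unimportant.

The microbes need replacing or rebuilding, but these mice can stay, provided that the summary suits them. Use girdle support, the percentage of time spent on the forepaw pair or hindpaw pair alone, with four-paw support as a secondary measure. Average at least three continuous crossings. Confirm that the measure distinguishes injured mice from shams after allowing for speed, and then correlate it with sparing, without presuming the sign.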